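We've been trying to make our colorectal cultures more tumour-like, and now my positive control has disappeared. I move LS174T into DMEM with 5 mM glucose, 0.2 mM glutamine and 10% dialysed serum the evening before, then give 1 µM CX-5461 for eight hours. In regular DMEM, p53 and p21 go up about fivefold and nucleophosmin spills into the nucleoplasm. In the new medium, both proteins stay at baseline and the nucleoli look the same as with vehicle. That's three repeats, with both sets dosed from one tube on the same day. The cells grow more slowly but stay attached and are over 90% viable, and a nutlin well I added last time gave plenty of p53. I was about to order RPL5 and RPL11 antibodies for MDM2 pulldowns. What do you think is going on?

I suspect 1 µM CX-5461 is no longer an effective dose. When glutamine is scarce, it can fail even to lower pre-rRNA, so nothing triggers p53. Your controls show that the stock is active and p53 can still accumulate. Hold off on the antibodies, because the unchanged nucleoli point upstream of MDM2.

Check the pH and try vehicle, 1, 3 and 10 µM in both media. About 10 µM can restore both responses, though LS174T may differ. Measure 47S pre-rRNA at two and eight hours and p53 at eight, normalising to each medium's own vehicle. Add parallel wells for EdU.

1. If 47S falls and p53 returns, use the lowest dose that does both. CX-5461 also poisons topoisomerase II, so check γH2AX and confirm that RPL5/RPL11 knockdown removes the response.

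2. If 47S falls without p53 and EdU is low, you may have lost the replication-dependent damage that contributes to CX-5461's p53 response. Check γH2AX and shorten the preincubation. Pulldowns become worthwhile here.

3. If 47S barely moves at any dose, nutrient restriction may already have slowed transcription and processing. Check with a 5-ethynyl uridine pulse, and restore glutamine, glucose and regular serum individually. I'd bet on glutamine, since 0.2 mM can run out overnight. Use 2 to 4 mM, as a small increase may not be enough.

Try 5 nM actinomycin D as a replacement positive control, though it may be blunted too and need its own titration. If so, and nutrient add-back restores both responses, that dependence is a finding worth pursuing.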